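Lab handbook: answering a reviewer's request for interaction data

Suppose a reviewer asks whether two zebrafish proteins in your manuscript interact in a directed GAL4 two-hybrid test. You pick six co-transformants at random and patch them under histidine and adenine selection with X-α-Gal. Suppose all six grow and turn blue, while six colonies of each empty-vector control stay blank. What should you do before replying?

Small samples cause trouble when they come up blank. A real interaction can activate the reporters in as few as 5–20% of colonies, so an important negative needs about 100 colonies tested one by one. Here every colony responds and both controls are clean, and the ordinary procedure for a positive applies.

1. Record that the six patches came from separate, randomly picked colonies. This is what makes the count persuasive. If only one colony in five responded, six positives in a row would occur about once in 15,000 attempts.

2. Score growth and colour for every patch. Growth shows that the histidine and adenine reporters are active, and blue colour shows α-galactosidase reporter activity. All six meet both criteria.

3. Document both controls. Bait with empty prey vector tests whether the bait activates transcription alone, and prey with empty bait vector tests whether the prey gives a signal without its partner. Their blank patches show that the response needs both fusions.

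4. Photograph the test and control patches at the same incubation time. The reviewer should be able to compare them directly, so show all the patches.

5. Write down the strain, vectors, bait orientation and medium, and give the counts as 6/6, 0/6 and 0/6. These details let someone else repeat the test under the same conditions.

6. Word the claim to fit the assay. Say that the proteins interact in the yeast two-hybrid system. Avoid calling the binding tight, because the share of responding colonies is not an affinity. A claim of direct binding would call for a method such as a pull-down with purified proteins.

7. Leave the sample at six, since a hundred more patches would add little to this call. Accept the positive and send the figure to the reviewer.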